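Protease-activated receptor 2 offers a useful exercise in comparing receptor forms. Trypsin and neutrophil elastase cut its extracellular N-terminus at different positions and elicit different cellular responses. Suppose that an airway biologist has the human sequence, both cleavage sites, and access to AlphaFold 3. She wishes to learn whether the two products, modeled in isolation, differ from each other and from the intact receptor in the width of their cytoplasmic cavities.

Remove the C-terminal tail from each sequence before making the predictions you intend to interpret. Otherwise, it may enter the cytoplasmic cavity and stand in for an effector, favoring an open bundle. This can occur at very low pLDDT, and trimming the output preserves the distortion.

Place one shared boundary just after helix 8, consulting structures and the confidence profile. A sound boundary leaves that helix folded and can be moved slightly without changing the conclusion. Omit the signal peptide, start each product at its cleavage site, and generate 100 models per form from 20 seeds.

Prepare two-dimensional histograms of two intracellular Cα distances (3.50 to 6.36 and 5.58 to 8.47) and of two ligand pocket distances. Mark experimental active and inactive structures, and record N-terminal docking.

Because the tail's influence is poorly quantified, run full-length controls and count insertions. Opening seen only in these controls implicates the tail, although truncation need not close the receptor. Differences among truncated forms are hypotheses for experiment, and their frequencies should never be reported as equilibrium populations.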